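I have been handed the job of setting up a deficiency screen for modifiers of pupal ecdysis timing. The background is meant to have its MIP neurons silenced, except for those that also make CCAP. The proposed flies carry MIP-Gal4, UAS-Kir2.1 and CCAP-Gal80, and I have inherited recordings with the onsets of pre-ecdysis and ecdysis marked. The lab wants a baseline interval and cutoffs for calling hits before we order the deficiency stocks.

Every hit will be defined against this background, so I first need to know whether the spared cells are really spared. That depends on having enough Gal80 for the Gal4 in each cell, whatever the promoter is called. CCAP-Gal80 leaves some MIP-Gal4 activity in abdominal neuromeres 1–4. Silencing the CCAP cells there stretches a wait of roughly ten minutes beyond an hour, or prevents ecdysis. A deficiency that merely worsened the leak could therefore look like a timing modifier.

First, I will list markers by segment. The critical cells in 1–4 express CCAP, MIP, allatostatin CC and both bursicon subunits.

Second, I will consider Gal80 lines for all of those genes. Burs-Gal80 and Pburs-Gal80 both shut down MIP-Gal4 in these cells, so changing lines is my main fix. I will start with Pburs because its pattern is narrower.

Third, I must account for what I lose. The CCAP/MIP neurons in 8–9 are mapped as lacking bursicon and should remain silenced. To cover them, I can try both Pburs-Gal80 and CCAP-Gal80, an untested pairing that needs its own validation.

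Fourth, I will put each candidate with MIP-Gal4 and UAS-mCD8-GFP and stain for CCAP and GFP. I want peptide-positive, GFP-negative cells in every protected segment, with GFP still present in the targets. I will dissect at pupal ecdysis, since the ranking of these lines rests on qualitative larval staining.

Fifth, I will time the interval between the two onsets with each Gal80, with none, and in the parental controls. I will read those times beside the images, because either leakage or coverage could separate the lines. Completing ecdysis proves little, as CCAP-Gal80 animals switch, even early, despite the leak. Any bias toward delay is still a prediction.

Then I can set the baseline and cutoffs from the validated background.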